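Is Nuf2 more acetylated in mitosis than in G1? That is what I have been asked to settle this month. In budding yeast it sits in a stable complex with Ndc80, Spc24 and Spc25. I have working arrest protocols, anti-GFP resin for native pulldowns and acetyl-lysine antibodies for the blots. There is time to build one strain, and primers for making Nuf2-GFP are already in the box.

Those primers can stay in the box. If Nuf2-GFP came up blank, I could not tell whether Nuf2 is normally unacetylated or the tag had suppressed its acetylation. Terminal tags can do that without upsetting growth or assembly, and switching to a short epitope would not guarantee anything. My one strain should have native Nuf2 and a tagged partner.

Spc24-GFP and Spc25-GFP would both run near Nuf2, at roughly 50 kDa, so I will try Ndc80-GFP. I will purify the intact complex from each arrest and split the eluates between silver stain and blots. Once mass spectrometry confirms which band is Nuf2, I will probe with two acetyl-lysine antibodies and compare signal per amount of Nuf2 recovered. If the Ndc80-GFP band is blank, that will not show that native Ndc80 is unacetylated.

The precedent is just one protein, the septin Shs1, and the Ndc80 tag might have effects too. Should we ever need tagged Nuf2, I will check its normalized signal against this preparation first.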